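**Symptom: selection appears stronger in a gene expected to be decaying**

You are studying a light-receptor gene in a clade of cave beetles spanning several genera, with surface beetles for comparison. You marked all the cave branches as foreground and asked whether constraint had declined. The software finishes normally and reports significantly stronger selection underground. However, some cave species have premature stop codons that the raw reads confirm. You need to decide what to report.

**Likely cause:** RELAX gives the entire foreground one K. One cave lineage can force it above 1 (intensified) while another is significantly below 1 (relaxed).

**Fix:** Rule out misalignment, then divide the cave clade at its deepest well-supported splits. Retest each part against the same explicitly labelled surface branches, keeping other cave beetles out of both sets, and correct for the extra tests. If directions conflict, report the lineages individually and withdraw the clade-wide claim. Check the suspected driver by rerunning the original test without it. A nonsignificant lineage may simply lack power.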